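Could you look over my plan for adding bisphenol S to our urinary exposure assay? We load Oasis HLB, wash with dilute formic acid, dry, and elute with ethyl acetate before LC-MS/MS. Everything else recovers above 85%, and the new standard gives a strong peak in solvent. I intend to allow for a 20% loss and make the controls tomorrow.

What stands out is that you are eluting an acidic phenol from HLB with ethyl acetate after an acid wash. Such compounds can nearly vanish while their neighbors recover fully. Before making controls, compare HLB with Bond Elut Plexa. On each, run blanks and pooled urine spiked before and after extraction, in triplicate, using labeled bisphenol S if the pool contains any. Percent recovery is 100 × pre-spike area / post-spike area. Include every analyte, because polar neutrals can do worse on Plexa. Evidence is sparse, so choose from your own recoveries.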